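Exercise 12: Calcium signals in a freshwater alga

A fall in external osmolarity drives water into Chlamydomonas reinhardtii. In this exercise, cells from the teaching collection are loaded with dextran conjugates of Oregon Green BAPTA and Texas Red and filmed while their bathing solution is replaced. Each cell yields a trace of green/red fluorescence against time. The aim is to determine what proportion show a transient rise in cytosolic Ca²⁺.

Select a strain with an intact wall. Wall-deficient mutants might be expected to feel swelling more keenly, but they can lack hypo-osmotic spikes altogether, despite responding readily to salt. Usually at least half of walled cells respond. Because the supporting evidence is limited, always test a mutant against a walled control.

Replace the buffer rapidly with deionized water containing 50 µM CaCl₂, as modest dilution is insufficient. The spikes are small, so count ratios exceeding 1.03 times baseline for at least two consecutive frames, and use unstimulated traces to estimate false detections.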